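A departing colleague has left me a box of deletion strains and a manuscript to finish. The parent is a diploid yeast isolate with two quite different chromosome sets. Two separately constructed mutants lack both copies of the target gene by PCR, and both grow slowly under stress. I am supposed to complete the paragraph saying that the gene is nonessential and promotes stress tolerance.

Before writing either claim, I must compare whole genomes from both nulls, their immediate parent, single-allele deletions and other edits made the same way. Editing can cause chromosome-scale loss of heterozygosity (LOH), and the deletion might kill every cell without it. My mutants would then agree, and pass PCR, while both misrepresenting the parent.

I will take the parent's heterozygous positions and graph alternate reads over total reads, watching for runs that leave 0.5 for 0 or 1, including tiny ones beside the target. Depth alone would miss copy-neutral LOH, but 2 × window depth / median nuclear depth, in 500-base windows, will reveal losses and gains.

If controls show LOH just as often, I will suspect the procedure. If only nulls do, and they keep the same haplotype, I will suspect selection, though two clones are thin evidence.

Clean genomes would let me write "dispensable under these conditions." Large LOH in both would leave essentiality unresolved and the stress phenotype confounded. I would then test function with matched add-backs, and essentiality by withdrawing a covering copy from verified heterozygous cells and sequencing survivors.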